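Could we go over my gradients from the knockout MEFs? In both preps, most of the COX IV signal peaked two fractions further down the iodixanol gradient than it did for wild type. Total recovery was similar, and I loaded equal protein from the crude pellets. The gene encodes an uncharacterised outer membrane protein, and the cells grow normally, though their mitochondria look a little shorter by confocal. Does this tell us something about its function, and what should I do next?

It's a useful lead, but it doesn't identify a function yet. The shift suggests denser mitochondria, and for an outer membrane protein I'd first suspect less attached ER, followed by an altered lipid to protein ratio or matrix volume. Shorter mitochondria alone shouldn't change equilibrium density, although size matters if the run hasn't reached equilibrium.

First, repeat with both genotypes side by side and measure each fraction's refractive index, since two fractions can come from pouring or collection differences. Blot for COX IV, a matrix marker such as HSP60, cytochrome c and calnexin. Less calnexin travelling with the peak would support reduced ER association, while loss of cytochrome c would suggest that the knockout mitochondria break during preparation. If you kept the old fractions, start with those. A longer spin will show whether the peaks converge, which would point to size.

The most important control is rescue at near endogenous expression, ideally alongside an independent knockout, because MEF lines often differ for unrelated reasons. If rescue restores the density and ER association, measure contacts in intact cells by electron microscopy or a split fluorescent reporter. If ER association is unchanged, go to lipidomics and cristae morphology. Quantify mitochondrial length blind in the same lines to see whether both phenotypes rescue together.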